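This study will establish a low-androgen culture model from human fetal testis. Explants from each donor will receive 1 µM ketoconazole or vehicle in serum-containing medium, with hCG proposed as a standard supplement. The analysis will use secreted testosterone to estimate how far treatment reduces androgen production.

We will first pilot both treatments in the presence and absence of hCG. Ketoconazole reduces testosterone in such cultures without hCG, including second-trimester ones. Limited evidence suggests that supplementing every arm can obscure that reduction, and because findings vary among laboratories, we will verify both points locally.

For each donor and medium, we will calculate the percentage decrease from matched vehicle and compare those percentages rather than p-values. We will exclude hCG if it lessens the decrease and unsupplemented controls remain productive. If the decrease is similar or greater with hCG, we will retain it.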